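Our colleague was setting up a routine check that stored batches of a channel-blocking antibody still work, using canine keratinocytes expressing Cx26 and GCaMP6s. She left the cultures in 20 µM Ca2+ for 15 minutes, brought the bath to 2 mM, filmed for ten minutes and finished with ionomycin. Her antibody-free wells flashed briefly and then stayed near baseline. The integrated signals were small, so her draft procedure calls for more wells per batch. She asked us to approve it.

Review: Revisit the preincubation before adding wells. The antibody-free traces lack the broad second rise, cresting at two to three minutes, that can supply most of a keratinocyte's integrated response. Replication cannot restore that missing signal.

The likely culprit is the 20 µM soak. Although it opens hemichannels, it can suppress the later wave, perhaps by emptying the stores that amplify the initial influx. This explanation is untested, and the effect is known from a single line, so she should establish whether her canine cells produce a wave at all.

She should equilibrate unused cultures at 60 µM for 15 minutes at room temperature, alongside a few higher and lower concentrations. Each condition needs a partner containing 100 µM flufenamic acid. The 2 mM final concentration can stay, since the wave needs more than roughly 0.5 mM. For each well, she should subtract baseline, divide by the peak ionomycin increase, and integrate between the two additions. The procedure should specify the concentration giving the clearest gap between partners and, if the wave appears, require it in every run's untreated controls.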